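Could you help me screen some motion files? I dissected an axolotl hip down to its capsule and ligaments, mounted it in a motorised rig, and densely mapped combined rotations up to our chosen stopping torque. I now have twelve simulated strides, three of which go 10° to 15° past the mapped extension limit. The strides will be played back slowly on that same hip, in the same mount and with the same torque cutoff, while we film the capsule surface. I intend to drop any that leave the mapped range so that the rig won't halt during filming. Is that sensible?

Check every frame of each stride against this hip's measured envelope, using all three rotations together, and drop the strides that leave it. Your plan is sound.

Such a filter misleads when a few cadavers are used to decide what a living animal can do. Individuals differ, cautious loading can miss the margins, and a mount may fix bones that move independently in life. Real walking can therefore fall outside the measured range. Your strides, however, will run on the very joint you mapped, with its mount and cutoff unchanged. You have measured exactly the boundary that matters.

1. Express the strides and the map in the same joint axes, with the same zero pose and rotation order.

2. Tabulate the limits, recording the other two rotations at each. The extension available at one abduction angle may be unavailable at another.

3. Interpolate each stride as the controller will, including the approach from the resting pose, and flag any part outside the envelope.

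4. For flagged poses, find the smallest angle to a mapped pose. For rotation matrices A and B, that angle is arccos((trace(AᵀB) − 1)/2). Compare it with the rig's repeatability, and recheck borderline poses slowly at the existing cutoff.

5. Remove strides that clearly cross the boundary. With dense mapping and matching axes, an overshoot of 10° to 15° is sufficient reason. There is no need to widen the limits for variation among animals.

6. Keep the tissue moist and run each remaining stride once before filming. Revisit a few boundary poses between runs to detect loosening or tearing.

Record the discarded files as exceeding this preparation's range at the stated torque, and go ahead with the rest.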